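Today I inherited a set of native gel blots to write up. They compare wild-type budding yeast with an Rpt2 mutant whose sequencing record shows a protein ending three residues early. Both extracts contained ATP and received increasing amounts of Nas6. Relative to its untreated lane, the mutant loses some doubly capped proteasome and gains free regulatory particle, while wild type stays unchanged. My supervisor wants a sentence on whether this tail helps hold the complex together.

These band shifts arise when Nas6 exposes a weakened interface between the regulatory particle and the core. I would worry about missing a contribution if only the final Rpt2 residue were gone, because that allele can resist Nas6 with part of its HbYX motif still present. This protein ends three residues early, so none of the motif remains. I can read the blots as they stand, with no new strain. A modest response is expected for Rpt2, and I will write that its tail contributes to proteasome stability.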